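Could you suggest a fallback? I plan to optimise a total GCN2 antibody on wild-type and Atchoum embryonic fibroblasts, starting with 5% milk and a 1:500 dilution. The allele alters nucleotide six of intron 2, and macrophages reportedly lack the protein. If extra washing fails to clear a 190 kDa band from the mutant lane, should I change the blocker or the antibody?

Either choice assumes that a minor lesion gives total shutdown in your cells. Partial inhibition leaves real signal, which then gets blamed on something else. Biofilms given preservative levels of azide remain active, perhaps through tolerance, so their dispersal can be wrongly put down to passive chemistry.

Your splice defect is probably just as incomplete, and optimising until that lane clears would mean discarding sensitivity to real GCN2.

Change the control first. Atchoum fibroblasts produce GCN2 regardless of UV treatment, despite the macrophage report. Load validated exon 12 deletion fibroblasts next to your two lines, keeping your starting conditions. Revisit the antibody only if all three show the band. If the deletion alone is clear, keep the protocol and adopt that line as your negative.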